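Read hastily, a "human" typing result for Staphylococcus aureus CC398 from a Chinese pig says that a person infected the pig. But the three DNA variants used recognise only the livestock lineage common in Europe and North America. China has another animal lineage, which types as human. A test built around one member of a group assigns the others to the wrong side.

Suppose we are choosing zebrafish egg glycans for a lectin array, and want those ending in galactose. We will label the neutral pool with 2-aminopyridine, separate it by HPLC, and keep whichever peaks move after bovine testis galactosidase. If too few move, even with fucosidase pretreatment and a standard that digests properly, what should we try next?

Again one narrow test defines a whole category, so unfamiliar members will be left out. Our enzyme is the typing assay, and ordinary galactose on N-acetylglucosamine is the familiar lineage. We risk discarding glycans that we want.

Zebrafish eggs do have another form, with a second galactose linked β1-4 to the galactose of the fucosylated Lewis x antenna. This cap resists the bovine enzyme and also blocks α1-3,4 fucosidase, so an unmoved peak cannot be called negative, however well the standard digests. Take those peaks to LC-MS. Flag any hexose beyond three core mannoses and one galactose per antenna, and fragment the flagged glycans to locate it. Keep them as candidates until authentic standards, or methylation analysis and NMR, establish the linkage.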